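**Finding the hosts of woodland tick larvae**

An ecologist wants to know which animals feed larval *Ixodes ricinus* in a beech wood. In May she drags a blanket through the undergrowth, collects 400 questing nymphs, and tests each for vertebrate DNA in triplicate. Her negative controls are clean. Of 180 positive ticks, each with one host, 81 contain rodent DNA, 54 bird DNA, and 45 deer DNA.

The natural first move is to assign each detection to the tick's most recent meal, and here that is correct.

That reading becomes unsafe in questing adults, which have fed twice. DNA from the larval host can remain through two molts and may be detected about as often as DNA from the nymphal host, sometimes by itself. One host in an adult thus cannot be tied to a stage, and two may represent two genuine meals. The evidence is limited and differs among laboratories, so anyone working with adults should check it in ticks given different known blood at each stage.

This ecologist collected nymphs. They have fed only once, as larvae, so there is no earlier meal to confuse with the latest one. She can simply divide each host's detections by the total of 180. Rodents account for 45% of detected larval meals, birds for 30%, and deer for 25%. She calls these shares of detected meals because the remaining ticks also fed, on hosts the assay did not identify.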